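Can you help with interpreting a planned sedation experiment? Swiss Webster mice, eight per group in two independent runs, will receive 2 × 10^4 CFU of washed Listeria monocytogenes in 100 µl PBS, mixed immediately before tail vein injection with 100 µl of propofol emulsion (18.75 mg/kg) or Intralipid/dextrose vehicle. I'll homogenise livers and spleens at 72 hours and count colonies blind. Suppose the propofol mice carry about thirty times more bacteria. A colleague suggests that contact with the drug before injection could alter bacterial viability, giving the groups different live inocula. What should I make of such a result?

Your colleague's idea is easiest to judge by following the bacteria. They leave PBS and meet an emulsion containing, for a 25 g mouse, about 0.47 mg of propofol in a final 200 µl. That is roughly 2.3 mg/ml, but most is held in oil droplets, so the bacteria see a much lower free concentration. After seconds to a minute or so, they enter the bloodstream, where the drug is diluted and redistributed, and most are captured by liver and spleen within minutes.

For that brief contact to explain your result, it would have to favour the propofol group substantially. If burden scaled with dose, a thirtyfold advantage would need about five extra doublings, which takes hours even in rich medium. Killing by propofol or a preservative would push the result the opposite way. Alternatively, the vehicle would have to kill about 97% of the control inoculum, which is implausible for Intralipid and dextrose. Even allowing for a steeper dose response, these brief exposures are unlikely to produce enough of a difference. Plating both mixtures after your longest actual hold would document this easily.

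The other question is whether such short sedation could still matter at 72 hours. The mice will wake within minutes, but the drug is present while phagocytes first encounter the bacteria, and early differences in containment can be amplified over three days of growth. Transient cooling or reduced breathing could contribute, so keep the mice warm, although a few minutes of either is unlikely to account for the whole effect.

I would read a thirtyfold increase in both runs as evidence that propofol impairs host control of Listeria in this model. It would not yet identify the immune mechanism or separate drug action from sedation itself. I would next compare early burdens with those at 24 and 48 hours, measure phagocyte recruitment, and include a different sedative.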